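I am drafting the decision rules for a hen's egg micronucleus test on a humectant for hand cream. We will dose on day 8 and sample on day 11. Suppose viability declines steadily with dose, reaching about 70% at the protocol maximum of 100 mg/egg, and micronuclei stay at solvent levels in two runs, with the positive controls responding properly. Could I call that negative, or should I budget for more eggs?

You could call it negative. The day-8 result to distrust is one in which strong toxicity, meaning viability under 40%, halts the dose series below about 1 mg/egg with no increase in micronuclei. Benzo[a]pyrene is missed in those circumstances, probably because the embryos cannot survive enough of it. A result of that kind calls for fresh range-finding and a single dose on day 9, with sampling on day 11.

Your humectant would reach the full 100 mg/egg, a hundred times that rough cutoff, with most embryos alive. Toxicity would not have restricted the dose at all. The steady decline in viability also shows that the material reaches the embryo, so the flat counts could not be put down to a lack of exposure.

Score coded slides as usual, confirm that both runs meet your acceptance criteria, and present the viability figures beside the micronucleus counts. If the data turn out as you describe, report the humectant as negative in this assay and order no extra eggs.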